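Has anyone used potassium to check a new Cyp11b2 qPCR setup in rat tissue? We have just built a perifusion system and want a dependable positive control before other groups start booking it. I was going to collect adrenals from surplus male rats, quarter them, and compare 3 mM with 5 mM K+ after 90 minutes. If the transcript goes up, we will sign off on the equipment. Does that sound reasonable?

Start with females, or you may end up troubleshooting perfectly good equipment. In mouse adrenal fragments, that stimulus gives around twice as much Cyp11b2 mRNA in females and no detectable increase in males. The male result has little evidence behind it and may not carry over to rats. However, female rat adrenal cells also appear more sensitive to potassium, so females are the safer bet.

For the equipment check itself, I would use eight-week-old female C57BL/6 mice. Give them potassium-deficient food overnight, which is part of the recipe although nobody has shown it to be required. Perifuse at 37°C and 0.15 mL/min with carbogen-gassed medium. After two hours at 3 mM K+, switch one gland per animal to 5 mM for 90 minutes. Its reference-normalized Ct should end up about one cycle below its unstimulated partner's.

Then pilot your rats, keeping the sexes separate in the analysis. If males stay flat while females respond, explore higher potassium or longer exposure. Do not apply this preference to future users' human samples, because adenoma tissue from men can respond to 5 mM.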